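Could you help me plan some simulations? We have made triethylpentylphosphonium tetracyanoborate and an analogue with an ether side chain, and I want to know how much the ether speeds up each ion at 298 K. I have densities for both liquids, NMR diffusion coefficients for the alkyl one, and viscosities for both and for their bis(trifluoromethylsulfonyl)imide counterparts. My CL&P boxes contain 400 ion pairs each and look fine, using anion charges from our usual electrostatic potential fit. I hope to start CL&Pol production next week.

Change the anion charges before you convert. Potential-fitted CHELPG charges on tetracyanoborate can behave well in CL&P and then make the anions aggregate in CL&Pol, leaving both ions around four to seven times too sluggish. The fit may constrain the buried atoms badly, with induced dipoles magnifying the error, but the cause is unsettled.

First, load the optimized anion's wavefunction into Multiwfn and request atomic dipole moment corrected Hirshfeld (ADCH) charges. This partitions the electron density among the atoms, then replaces each atomic dipole with nearby charges that reproduce it and sum to zero. Be sure to copy the corrected values.

Second, give all carbons their mean charge, do likewise for the nitrogens, and remove any rounding error so that q_B + 4q_C + 4q_N = −1. Apply no charge scaling. Put these numbers in both topologies, and only then add the Drudes. Each core plus its Drude should return the number you entered.

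Third, restrict the scaling of Lennard-Jones well depths to cation–anion pairs. Open the pair coefficient file and verify that cation–cation and anion–anion entries are unchanged. Scaling those as well would leave the liquid underdense and about ten to twenty times too mobile.

Fourth, run pilots. Overlay the polarizable and CL&P anion–anion radial distribution functions and look for increased close contacts. Compare both densities and the alkyl salt's diffusion with your measurements. For the ether salt, also simulate its bis(trifluoromethylsulfonyl)imide counterpart and confirm that whichever is less viscous diffuses faster. A plausible ether effect is insufficient validation, because bad anion charges can preserve the ordering of cations.

If a pilot is clustered and slow, check which charges reached the topology and rerun with only those altered. If it is underdense and fast, look at the scaling first. This recipe has little validation beyond liquids much like yours at 298 K, so start production only after the pilots pass.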